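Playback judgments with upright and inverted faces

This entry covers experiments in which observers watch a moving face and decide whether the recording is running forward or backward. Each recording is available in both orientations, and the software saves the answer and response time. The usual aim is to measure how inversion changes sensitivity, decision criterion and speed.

1. Give each orientation its own block, and change only at a break. Random mixing can generate criterion and speed differences, apparently because observers link upright with "forward" and are slowed by switches. The sensitivity difference should survive blocking.
2. Assign half the observers to each block order, so orientation is not confounded with practice.
3. Shuffle equally many forward and backward clips inside each block to keep answers unpredictable.
4. Reuse recordings across orientations and note blinks, which affect both difficulty and bias.
5. Take responses after playback so that exposure is constant.
6. Separate sensitivity from bias for each observer and orientation using d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. H and F are the "forward" response rates for forward and backward clips, and z is the inverse cumulative normal.
7. Analyze both measures and log response times, including block order as a factor. Check c against zero, because a "forward" preference (negative c) can outlast blocking.

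Support for step 1 is limited. To verify it, randomize observers between equally long mixed and blocked sessions and compare their inversion effects.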